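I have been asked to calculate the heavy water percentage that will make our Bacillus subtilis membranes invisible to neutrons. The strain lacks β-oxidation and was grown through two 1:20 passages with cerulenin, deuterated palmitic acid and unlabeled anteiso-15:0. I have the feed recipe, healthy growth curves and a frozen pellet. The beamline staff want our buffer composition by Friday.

My answer depends on which chains are really in those membranes. Dilution gives 20^(-2), or 0.25% native chains, but only if synthesis stopped instantly and completely. Clearance and adaptation can take five to eight passages. That range is thinly supported, and residual synthesis is an untested explanation, so I need measurements.

I will run fatty acid methyl esters from the pellet by GC/MS, looking for iso-branched chains and anteiso-17:0, which nobody supplied. If they exceed our tolerance, I will regrow with fresh, titrated cerulenin and analyze every passage until they are low enough. Each passage gets a companion with cerulenin but no fatty acids. Growth there means the block failed, although a clear flask cannot exclude slow synthesis.

Then I will calculate average labeling as the sum of each chain's measured fraction at harvest times its labeling, and use that in the contrast calculation. The feed ratio cannot substitute, because cells choose their own proportions. For now, my record will say, "After two passages, native fatty acids may remain in unknown amounts."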